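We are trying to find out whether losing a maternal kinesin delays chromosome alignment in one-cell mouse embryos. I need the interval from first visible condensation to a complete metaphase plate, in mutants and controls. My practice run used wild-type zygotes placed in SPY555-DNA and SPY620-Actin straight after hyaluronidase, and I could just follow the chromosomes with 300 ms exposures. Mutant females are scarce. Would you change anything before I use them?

Yes, strip the zona pellucida from both genotypes before staining. Faint chromosomes make your time points uncertain, and stronger illumination can itself delay mitosis. Although the dyes are small, zona-free zygotes reportedly stain much better. Watch them in acid Tyrode's, pull them out as the coat vanishes, and wash immediately through KSOM. Then reset exposure on similarly treated wild types, since 300 ms may now saturate metaphase plates. The gain is one group's unquantified finding, so check it first on spare wild types, imaging stripped and intact siblings identically, below saturation.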